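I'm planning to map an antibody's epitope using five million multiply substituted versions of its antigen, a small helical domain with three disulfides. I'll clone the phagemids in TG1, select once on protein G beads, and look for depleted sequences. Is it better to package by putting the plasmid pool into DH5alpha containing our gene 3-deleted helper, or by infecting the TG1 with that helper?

One of those arrangements lets library members pass between producer cells. Where that traffic is possible, variants that injure their host may also injure the rest of the culture, however well the original protein is tolerated.

TG1 admits M13 through F pili, and some of your substituted antigens may be hard on the cell. Superinfecting an F-positive library can cost several logs of titer relative to the parent, though reinfection remains just a proposed reason. Since your signal is disappearance, a sparse input is especially awkward: variants lost by chance could point you to residues that the antibody never touches.

I'd choose DH5alpha, which is F-negative, unless a trial with the full library shows that superinfection yields well. Purify the pool from helper-free TG1 and electroporate it into the cells already containing helper. Fifteen million transformants should retain about 95% of an even pool. Grow overnight at 32°C in a non-baffled flask, selecting for both plasmids. Use TG1 again for titering and for recovering bound phage, and measure depletion against the sequenced, packaged input.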